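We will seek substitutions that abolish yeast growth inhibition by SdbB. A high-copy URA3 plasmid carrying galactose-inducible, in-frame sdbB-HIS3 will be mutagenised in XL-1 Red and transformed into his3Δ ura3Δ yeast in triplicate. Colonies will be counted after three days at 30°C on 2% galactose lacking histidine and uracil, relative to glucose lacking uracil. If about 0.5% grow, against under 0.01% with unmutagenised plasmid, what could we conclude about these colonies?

The glucose plates count all transformants, since the fusion is repressed there. Growth on galactose without histidine requires both relief from SdbB toxicity and production of His3. Because HIS3 lies downstream in the same reading frame, nonsense mutations, frameshifts and dead promoters will generally leave cells unable to grow, so the selection favours full-length protein that has lost its inhibitory activity.

If attaching His3 had itself inactivated SdbB, most cells carrying the unmutagenised plasmid would grow. Fewer than 0.01% do, which excludes that explanation. The same control sets a ceiling on spontaneous escape, including host suppressors and rearrangements arising in yeast. At 0.5%, the mutagenised pool is more than fiftyfold above that ceiling, so such events should account for no more than roughly 2% of its colonies.

We will recover plasmids from colonies in each replicate, retransform fresh yeast to confirm the phenotype, and sequence the insert. This will identify the changes and set aside any occasional in-frame deletions or clones with several mutations. Positions hit by different substitutions will be followed up first, with immunoblots to check protein levels before a residue is assigned a specific role.

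We could conclude that the great majority of these colonies arise from plasmid mutations introduced in XL-1 Red, and that most are likely to express full-length SdbB-His3 with missense substitutions that relieve growth inhibition.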